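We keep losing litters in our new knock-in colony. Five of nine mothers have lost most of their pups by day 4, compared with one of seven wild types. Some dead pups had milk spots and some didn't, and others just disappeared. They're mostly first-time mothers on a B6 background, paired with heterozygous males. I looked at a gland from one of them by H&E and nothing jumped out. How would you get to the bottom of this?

I'd cross-foster first, because your cross confounds the mother's genotype with the pups'. First-time B6 mothers often lose litters, and five of nine versus one of seven could still be chance, so follow second litters too.

Set up timed matings alongside wild-type females of the same parity, swap litters within a day of birth, and equalize to about six pups. Weigh them and check milk spots daily. If wild-type pups fail on knock-in mothers, the problem is maternal. If knock-in litters die on good fosters, it's the pups. Without synchronized fosters, mating knock-in females to wild-type males is a simpler test, as it eliminates homozygous pups.

Meanwhile, genotype every carcass and survivor. A shortage of homozygotes among survivors suggests pup lethality, and deaths despite full stomachs point away from milk supply. Missing pups were probably eaten, which tells you little.

If it's maternal, watch the nest. Scattered, cold pups suggest poor care, whereas attached pups with empty stomachs suggest failed secretion or letdown. One normal H&E excludes neither. Compare glands on day 1 or 2 while pups are still suckling, since litter loss itself causes involution, and test milk ejection with oxytocin. Look over all five pairs and section both thoracic #3 and inguinal #4, each against the same position in wild types, because one pair can regress while another looks nearly normal.

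To protect the line, provide nesting material and breeder chow, avoid cage changes around birth, and keep CD-1 fosters or breed through carrier males.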